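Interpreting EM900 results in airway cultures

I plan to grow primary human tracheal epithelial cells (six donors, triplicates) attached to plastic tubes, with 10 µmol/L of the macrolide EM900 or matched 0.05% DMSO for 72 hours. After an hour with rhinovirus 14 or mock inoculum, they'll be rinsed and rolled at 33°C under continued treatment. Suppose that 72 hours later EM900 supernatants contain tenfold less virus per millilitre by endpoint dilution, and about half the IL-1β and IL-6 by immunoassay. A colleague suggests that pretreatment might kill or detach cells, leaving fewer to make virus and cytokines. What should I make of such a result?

Your colleague's idea is possible in principle, since both readouts are per millilitre and fewer cells would lower them. The question is how much loss it would take. Halving the cytokines would need roughly half the cells to go, and a tenfold fall in virus would need roughly 90% to go if yield per cell stayed constant. Losses like that would be obvious under the microscope. They are also unlikely here, because airway cultures generally tolerate erythromycin-type macrolides at 10 µmol/L, and the low DMSO concentration, rinsing and rolling are matched between groups. A subtle loss of 10–20% would explain little of either effect.

Your mock tubes offer a useful check, since major cell loss should thin the drug-treated monolayers and probably lower their basal IL-6. A viable attached-cell count at infection and harvest would document this, including any cells lost at the rinse.

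I would read the result as EM900 reducing infectious rhinovirus yield and the accompanying cytokine release, with cell loss an unlikely explanation. The lower IL-1β and IL-6 could simply follow from there being less virus, so these data alone would not establish a separate anti-inflammatory action.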